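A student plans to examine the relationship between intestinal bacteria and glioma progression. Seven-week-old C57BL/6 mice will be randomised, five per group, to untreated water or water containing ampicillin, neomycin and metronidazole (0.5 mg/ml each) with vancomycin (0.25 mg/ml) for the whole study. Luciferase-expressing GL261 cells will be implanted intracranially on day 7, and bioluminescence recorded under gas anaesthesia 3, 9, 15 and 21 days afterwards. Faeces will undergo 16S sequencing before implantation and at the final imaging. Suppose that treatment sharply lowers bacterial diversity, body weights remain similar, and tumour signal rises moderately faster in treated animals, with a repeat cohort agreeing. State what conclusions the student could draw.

The treated mice differ from controls in drug exposure as well as gut bacteria, so a direct action on host or tumour deserves consideration. Oral neomycin and vancomycin are barely absorbed, but ampicillin is partly absorbed and metronidazole readily enters the brain. To explain the result, these would have to promote tumour growth or weaken antitumour immunity appreciably. Neither is an expected major action at these doses, and metronidazole toxicity towards hypoxic cells would, if anything, work in the opposite direction. By comparison, sharply disrupting gut bacteria has substantial immune effects. Direct action remains possible but is the less likely explanation. Similar weights also argue against serious dehydration from unpalatable water, although caecal enlargement can conceal some weight loss.

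A second concern is that light output depends on luciferin delivery, which an enlarged caecum might alter after intraperitoneal injection. A constant difference cancels when each animal's rate of increase is calculated. Mimicking faster growth would require a progressively widening bias, which is unlikely when treatment has already run for ten days by the first image. Endpoint histology would provide confirmation.

The student could conclude that this antibiotic regimen reduces gut bacterial diversity and reproducibly, moderately accelerates GL261 growth as measured by bioluminescence. This supports a role for the intact microbiota in restraining the tumour. It does not prove bacterial mediation, identify the responsible organisms or show that diversity itself matters. Reversal by restoring the microbiota, or transfer of the effect to germ-free recipients, would establish the causal link.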